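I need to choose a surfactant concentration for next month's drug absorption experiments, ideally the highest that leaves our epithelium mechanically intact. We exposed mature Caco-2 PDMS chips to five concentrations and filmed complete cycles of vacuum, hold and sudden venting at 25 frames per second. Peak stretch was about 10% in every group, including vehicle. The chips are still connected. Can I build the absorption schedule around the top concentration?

Not yet, because PDMS sets peak stretch even when the cells are ruined. Intact tissue can, however, noticeably delay the rebound.

From your videos, fit strain after venting to ε_rest + A·exp(−t/τ), excluding the initial jump. Strip each chip with trypsin and refilm on the same connections. Choose the highest concentration whose τ stays as far above its stripped value as vehicle's does, and confirm with junction staining on spare chips.

This effect has not appeared in every lab. If stripping barely changes your vehicle chips relative to repeat releases, τ cannot select your dose.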